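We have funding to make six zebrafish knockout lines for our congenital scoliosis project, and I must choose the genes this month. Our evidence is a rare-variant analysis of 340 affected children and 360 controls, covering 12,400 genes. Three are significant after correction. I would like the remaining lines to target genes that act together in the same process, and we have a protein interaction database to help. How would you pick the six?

Choose from a HotNet2 run that heats the network genes with FDR below 0.5, or the top 20 network genes if fewer than 20 pass. Expect to use the top 20. Get the FDR values by applying Benjamini–Hochberg to all 12,400 p-values, then enter −log p for shortlisted genes and zero elsewhere.

This choice largely determines which fish you make, because HotNet2 only sifts the candidates it receives. Your three hits alone would yield no new targets and might not run. A list stretched to 50 or 100 could make each reported gene more likely wrong than right.

Compare the outputs at all four values of the edge threshold δ. Favor genes that keep appearing, then review their carrier counts and variant calls, since even significant modules contain bystanders. Keep your three hits in contention whether or not they connect.

Support for this rule comes from simulations with closely connected causal genes. Before ordering reagents, repeat the full pipeline with permuted case status. If comparable modules appear often, choose on single-gene evidence.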